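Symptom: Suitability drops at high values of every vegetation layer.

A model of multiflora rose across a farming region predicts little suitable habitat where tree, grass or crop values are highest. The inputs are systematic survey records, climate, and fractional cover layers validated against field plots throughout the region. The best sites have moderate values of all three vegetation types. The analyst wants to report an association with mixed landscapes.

Curves like these arise when a species occupies pixels that no class dominates. In consensus layers, which merge several classified maps, such pixels may merely be places where the sources disagree, and the maximum class score needs checking before interpretation. Here the layers are field-validated cover fractions, so moderate values represent a real mixture of trees, grass and crops. No certainty check is needed. Read the curves as responses to cover, complete the usual model evaluation, and report that the rose is associated with mixed landscapes at the pixel size used.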